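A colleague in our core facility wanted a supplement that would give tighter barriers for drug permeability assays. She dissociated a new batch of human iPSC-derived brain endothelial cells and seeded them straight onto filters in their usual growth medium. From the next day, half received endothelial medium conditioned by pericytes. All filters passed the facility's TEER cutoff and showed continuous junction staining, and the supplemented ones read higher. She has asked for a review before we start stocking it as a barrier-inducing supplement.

Most people would repeat the run with another lot of supplement and approve it if the gain held. That would leave the main weakness in place, which is that the cells were plated without ROCK inhibitor. Even fresh cells can end up at roughly half their attainable TEER this way, and pericyte-conditioned medium can make up the deficit. Such weakened layers may stain normally and exceed 1,500 Ω·cm², so her quality checks cannot settle the matter.

She should divide one cell pool and plate it with or without 10 µM Y-27632. At 24 hours, she should remove the drug from both compartments and give each group either conditioned or ordinary endothelial medium. She then needs a week of daily readings, blank-subtracted and multiplied by filter area, on duplicate filters from three or more differentiations.

The supplement earns its label if it improves on a high, stable, inhibitor-treated control. If it merely matches that control, one day of inhibitor delivers the same tightness. Evidence across donors is thin, so let her own line decide.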